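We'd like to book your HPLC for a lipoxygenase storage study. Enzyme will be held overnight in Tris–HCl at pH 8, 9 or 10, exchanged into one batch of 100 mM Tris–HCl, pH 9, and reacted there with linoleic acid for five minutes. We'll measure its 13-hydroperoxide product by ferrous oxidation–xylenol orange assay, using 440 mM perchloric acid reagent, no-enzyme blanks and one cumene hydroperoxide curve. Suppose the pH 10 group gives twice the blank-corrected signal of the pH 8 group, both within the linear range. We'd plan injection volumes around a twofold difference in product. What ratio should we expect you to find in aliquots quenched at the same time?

Could storage pH change the color yield without changing the product? Tris consumes acid, and the iron complex with xylenol orange is sensitive to pH. Different buffers could therefore give different slopes. But every sample is exchanged into one batch at pH 9. Each brings the same Tris and chloride to the reagent, so that effect cancels. The 440 mM acid also comfortably exceeds the buffer at ordinary sample volumes.

Does the cumene standard distort the comparison? It may give a different response per mole than linoleic acid hydroperoxide. That would shift both estimated concentrations by the same factor. The ratio survives.

What does the enzyme contribute besides catalysis? It carries iron, and protein can bind dye. No-enzyme blanks miss both effects. However, there is only one iron per enzyme molecule. At catalytic amounts, that is tiny beside the product. Both groups should also carry similar amounts of protein.

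What about leftover linoleic acid? It can oxidize on its own or add turbidity in acid. The blanks cover much of that. It could also amplify the color through radical reactions with iron. Yet both groups start with the same substrate, so I expect any difference to be modest.

Could the assay be counting other peroxides? It does not distinguish the 9 and 13 isomers. Reaction pH can alter their proportions, but both reactions run at pH 9. I see no good reason for storage alone to change that mix substantially. Five minutes also leaves little time for spontaneous breakdown. Unequal enzyme recovery during exchange would change real product, which both methods would see.

I expect about 2 to 1 for the 13-hydroperoxide, with the pH 10 group higher. I am fairly confident in that ratio, though less so in the absolute concentrations. Go ahead and plan the injection volumes around a twofold difference.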